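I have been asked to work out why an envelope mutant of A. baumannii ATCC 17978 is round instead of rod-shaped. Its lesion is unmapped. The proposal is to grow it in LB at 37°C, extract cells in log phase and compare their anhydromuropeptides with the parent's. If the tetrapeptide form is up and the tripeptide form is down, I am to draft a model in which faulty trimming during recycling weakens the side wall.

Both peaks I am relying on are breakdown products of the wall, so they could reflect its composition as well as their later processing. Deleting the carboxypeptidase gene elsL raises anhydro-tetrapeptide, but deleting the transpeptidase gene ldtAb also raises it and lowers the tripeptide. My best guess for the latter is that a wall without tripeptide stems sheds fragments to match. With an unmapped lesion, I cannot assume either defect.

What I need first is UDP-MurNAc-tetrapeptide from the same runs, with UDP-MurNAc-pentapeptide showing that I can detect precursors. ElsL loss makes the tetrapeptide precursor abundant, whereas LdtAb loss leaves it undetectable.

If it is there, I will delete ampG in mutant and parent to see whether blocking import erases their anhydro-tetrapeptide difference, then assay the candidate enzyme once it is mapped. If it is missing, I will digest overnight sacculi with muramidase and look for loss of 3-3 cross-links and tripeptide stems.

Neither result alone explains the rounding. I will draft the trimming model only if the precursor accumulates, and otherwise start from the wall.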